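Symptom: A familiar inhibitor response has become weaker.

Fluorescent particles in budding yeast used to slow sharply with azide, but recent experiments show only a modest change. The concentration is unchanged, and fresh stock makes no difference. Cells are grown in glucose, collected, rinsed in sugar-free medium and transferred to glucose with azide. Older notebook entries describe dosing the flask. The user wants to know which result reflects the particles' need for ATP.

Such results arise when a change in handling alters what azide does inside the cell. A sugar-free rinse might seem an extra stress, yet it cuts the slowing by around half. Undisturbed cultures acidify more on dosing, which may account for their stronger response. Why rinsing protects cells is unknown, and the size of the effect needs checking for each reporter.

Do not raise the dose to recover the old result. Instead, perform both procedures on the same day with 0.02% azide, using five sugar-free washes for the rinsed sample and 2% glucose during treatment. Hold medium pH constant, and include untreated, starved and washed-then-refed cells. Half an hour later, compare fractional losses in diffusion alongside ATP (luciferase), cytosolic pH (calibrated pHluorin) and volume.

Neither result alone measures the need for ATP. Mimic the observed cytosolic pH with potassium sorbate, and separately mimic shrinkage with 0.4–0.8 M NaCl. Comparable slowing in a matched control means that ATP depletion is not required to explain it. For future work, fix one procedure and record it with the dose.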